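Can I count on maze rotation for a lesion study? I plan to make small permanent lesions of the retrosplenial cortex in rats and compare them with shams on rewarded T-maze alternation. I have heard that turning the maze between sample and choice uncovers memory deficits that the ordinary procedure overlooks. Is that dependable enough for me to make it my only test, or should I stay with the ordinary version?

Run both before committing to either. With chemogenetic inhibition of the rat dorsal subiculum, or of the pathways between the subicular region and anterior thalamus, ordinary alternation shows no clear impairment and rotated alternation does. Without rotation, you would overlook a real deficit. A reasonable suspicion is that those rats lean on the arms' own features, though a difference in difficulty would fit too.

You are changing both the circuit and the way it is disabled, so the benefit might not carry over. Even with inhibition of the whole anterior thalamus, rotation detects a deficit without giving clearly worse scores than the ordinary task. Here is how to find out for your lesions.

1. Set up a cross maze on a turntable, with one arm closed to make a T and distinct landmarks around the room.
2. Pretrain lesioned and sham rats on each version. Eight trials a day for at least 12 ordinary days and four rotated days is a workable schedule.
3. For a rotated trial, release the rat from the south and force it east or west for food. Take it out and turn the maze 90° or 180°, mixing angles and directions unpredictably.
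4. Close whichever arm now points north and start the rat in the one pointing south. Reward the room position opposite the sample, regardless of which physical arm is there.
5. Interleave ordinary and rotated sessions in counterbalanced order. Use the same delay and handling, or you will confound turning with waiting.
6. Test the lesion effect in each version, and the lesion-by-task interaction before saying that a deficit depends on rotation. Bayes factors help distinguish intact performance from inconclusive data.

Start your first cohort on both versions. Keep rotation if the shams stay comfortably above chance and it widens the gap between groups, and continue with the ordinary task alone if that shows the deficit equally clearly.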